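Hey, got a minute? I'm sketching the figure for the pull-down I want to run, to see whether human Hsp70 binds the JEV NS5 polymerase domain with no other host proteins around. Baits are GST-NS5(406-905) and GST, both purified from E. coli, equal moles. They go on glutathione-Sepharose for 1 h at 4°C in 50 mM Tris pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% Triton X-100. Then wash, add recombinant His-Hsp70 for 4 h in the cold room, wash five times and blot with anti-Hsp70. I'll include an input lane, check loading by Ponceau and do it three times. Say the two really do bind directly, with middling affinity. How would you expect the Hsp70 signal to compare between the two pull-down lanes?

The first thing I notice is that your buffer has EDTA and no ATP. Hsp70 releases its substrates quickly when it has Mg-ATP bound and slowly otherwise, so if it holds NS5 through its usual binding site, these conditions help a middling interaction survive five washes. The cold and the high density of bait on the beads help too.

Since Hsp70 is a chaperone, I did wonder about it sticking to GST or the Sepharose. But both lanes have the same beads and equal moles of GST, so that background is shared, and it would have to rival the real binding to hide the difference. That's unlikely with a tag as soluble and well folded as GST, washed five times in 150 mM salt and 1% Triton.

So I'd draw a clear Hsp70 band at about 70 kDa in the GST-NS5 lane, lined up with the input band, and a faint band or nothing with GST alone. You'll probably recover only a modest fraction of the Hsp70 you add, but the contrast should hold across all three repeats.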